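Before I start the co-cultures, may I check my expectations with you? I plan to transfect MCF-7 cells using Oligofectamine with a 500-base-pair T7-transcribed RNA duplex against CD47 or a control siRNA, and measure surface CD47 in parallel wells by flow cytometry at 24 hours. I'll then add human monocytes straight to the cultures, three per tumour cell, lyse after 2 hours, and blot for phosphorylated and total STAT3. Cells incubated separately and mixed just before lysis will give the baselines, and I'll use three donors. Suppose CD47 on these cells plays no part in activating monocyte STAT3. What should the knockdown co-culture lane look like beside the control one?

The knockdown lane will probably show more phospho-STAT3 than the control, even if CD47 plays no part.

What stops me expecting equal lanes is the length of your duplex. In mammalian cells like MCF-7, 500 base pairs of double-stranded RNA looks like a viral infection. It can activate PKR, the OAS/RNase L pathway and sensors such as MDA5 and RIG-I, helped by the 5′ triphosphates that T7 leaves. A short synthetic control siRNA largely avoids this, so your two conditions differ in much more than CD47.

Over 24 hours, I'd expect the long duplex to induce interferons and cytokines such as IL-6, along with some translational shutdown and cell death. You then add monocytes straight into that medium. Both IL-6 and type I interferon trigger STAT3 phosphorylation within minutes, so two hours is ample, and leftover RNA complexes may stimulate the monocytes too. I can't say how large the rise will be, and heavy tumour cell loss could distort both the phospho and total signals.

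Would your baselines take care of it? They would reveal any extra phospho-STAT3 in the transfected MCF-7 cells themselves. But those monocytes never spend time in the conditioned medium, so their response would appear only in co-culture and look as though CD47 normally restrains STAT3. All three donors could agree, and flow cytometry wouldn't expose the problem, since surface CD47 says nothing about what else the RNA has done.

I'd switch to two independent synthetic 21-nucleotide CD47 siRNAs with a matched control, confirm knockdown at 48 to 72 hours, and replace the medium before adding monocytes. Check that an interferon-stimulated transcript such as IFIT1 stays low. With that design, if CD47 is irrelevant, the two co-culture lanes should look alike.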